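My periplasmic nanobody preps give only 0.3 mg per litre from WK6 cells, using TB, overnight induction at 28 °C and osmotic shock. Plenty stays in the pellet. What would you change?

I'd first find out whether the nanobody in the pellet is unreleased or insoluble. Sonicate a little shocked pellet, spin it hard, and compare supernatant and pellet on an anti-tag blot. Include some culture medium, since nanobodies often leak out overnight.

If it's soluble, improve the extraction. Resuspend fresh cells from each litre thoroughly in 15 mL of cold TES (0.2 M Tris pH 8, 0.5 mM EDTA, 0.5 M sucrose) and mix for at least an hour. Add 30 mL of fourfold diluted TES, mix for 45 minutes, then spin and extract again. Add about 5 mM MgCl2 before nickel purification so the EDTA doesn't strip the resin. Whole-cell lysis is a reasonable fallback.

If it's insoluble, which is my bet if you already extract that thoroughly, slow expression down. Induce at an OD600 of about 0.8 with 0.1 to 0.2 mM IPTG and grow overnight at 18 to 20 °C. A slightly larger band suggests uncleaved signal peptide and overloaded export, which gentler induction also helps. Compare conditions in 50 mL cultures first.

If much is in the medium, harvest after four to six hours or purify from that too.

Should yields stay below 1 mg per litre, try cytoplasmic expression in SHuffle T7 without the signal peptide, or secretion from Pichia or mammalian cells, particularly for clones with an extra disulfide.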